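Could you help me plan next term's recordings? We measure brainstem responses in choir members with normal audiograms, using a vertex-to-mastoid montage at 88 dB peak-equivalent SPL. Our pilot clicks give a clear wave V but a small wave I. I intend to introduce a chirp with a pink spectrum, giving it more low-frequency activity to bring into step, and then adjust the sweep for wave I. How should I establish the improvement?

Include a white chirp, because it will probably give the greater improvement in both waves. Loud bass also stimulates the cochlear base. A click delivers that stimulation together with the treble, whereas a chirp separates them, which is the likely reason basal responses shrink. Going pink deepens the shrinkage while the proportional apical gain stays about the same.

Build both chirps to compensate 4.54 × f^(−0.436) ms, with f in kHz, and give each a click of identical energy and magnitude spectrum. Present all four alone and in matching noise highpassed at 0.5, 1, 2, 4 and 8 kHz. Difference adjacent conditions to get bands.

After aligning each click and chirp band, measure rectified area around 2–5 ms and 5–9 ms. Express the chirp's change as a percentage of the click area, and resample singers for confidence intervals. See whether apical gains and basal losses explain your broadband result, since this pattern is still provisional.

Postpone adjusting the sweep. It is unlikely to help unless the I–V interval falls steadily with band frequency and aligning bands on average wave-I latencies enlarges wave I.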